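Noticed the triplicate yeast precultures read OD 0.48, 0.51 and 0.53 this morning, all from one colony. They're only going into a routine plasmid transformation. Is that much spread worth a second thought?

No, that spread is fine. It is about 5% either side of the mean, which is normal for pipetting, cell settling and small differences in inoculum, and it won't affect a routine transformation.

Use any one of them, or pool them if you need the volume. If these are the cultures you'll harvest, give them another one to two doublings, to roughly OD 1, for a standard lithium acetate transformation, although they should give plenty of colonies with an intact plasmid even now. Include a no-DNA control and carry on.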